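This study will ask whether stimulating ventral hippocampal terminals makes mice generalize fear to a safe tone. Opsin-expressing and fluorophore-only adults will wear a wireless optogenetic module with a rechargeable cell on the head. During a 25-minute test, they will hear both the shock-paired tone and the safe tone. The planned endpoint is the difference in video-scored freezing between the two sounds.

The endpoint will be adopted only after the module passes a posture check. Mice that prop it against the floor or wall look alike whether resting or freezing, even to trained raters. Rest counted during the safe tone would mimic generalization, and equally loaded controls cannot reveal which bouts were fear.

No safe mass is established, and the evidence is anecdotal. We will weigh the complete implant and mount it low and centrally. Habituated, unconditioned mice will then be filmed for 25 minutes with the module on and off, using a side view to compare walking, stillness, and propping.

The module passes if it causes no propping and no added stillness beyond daily fluctuation. Otherwise, we will retest with a smaller cell or a supported fiber and rotary joint.

After a pass, we will calibrate motion scoring, verify low baseline immobility that rises with the paired tone, and compute the endpoint with uncertain bouts assigned each way. If uncertainty stays frequent, freezing will go unreported for equipped mice. An unequipped cohort can establish normal discrimination, but testing stimulation must await better hardware.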